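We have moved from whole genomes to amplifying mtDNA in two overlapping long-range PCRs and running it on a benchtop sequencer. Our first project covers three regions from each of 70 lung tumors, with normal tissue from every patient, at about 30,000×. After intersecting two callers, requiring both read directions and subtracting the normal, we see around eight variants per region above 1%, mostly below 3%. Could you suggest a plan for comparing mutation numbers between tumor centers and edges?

Begin by deciding which calls are countable, as that could change your totals severalfold. Amplicon depth measures a reproducible error just as precisely as a mutation. Such errors can appear in both directions and satisfy both programs. One hovering near 1% can also pass in one region while failing in its neighbor and the normal, which would look like a regional mutation.

First, pool a high-confidence set across patients, counting each mutation once per patient. Demand both callers, more than 5% in tumor, less than 1% in normal, and a minimum of two reads per strand. Mask positions 513–525 and 3105–3109, and trim primer sequences.

Second, display that set by substitution, strand and flanking bases. You should see mostly heavy-strand C>T and light-strand T>C. Treat the control region separately, since the asymmetry runs the other way there.

Third, and most important, make matching displays for the 1–2%, 2–3% and 3–5% bands. Be wary if the asymmetry flattens or transversions gain ground. Look especially at T>G, which a check limited to oxidative C>A misses. This warning sign comes from limited evidence, and PCR may add other errors, so take any departure seriously.

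Fourth, gauge the problem. If the suspect change forms a fraction p of a band and r of the high-confidence set, at least about (p − r)/(1 − r) of that band is artifact, provided that genuine mutations look alike at all levels.

Fifth, hold the threshold at 5% unless every band you bring in resembles the high-confidence set. Check your burden and any repeatedly hit sites against independent lung cohorts where available.

Then compare centers and edges within patients at that one threshold. List lower bands with odd spectra as unresolved, and project nothing from them. You will lose some true regional mutations, so if those are central to the project, test a subset with fresh, error-corrected libraries made from the original DNA.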